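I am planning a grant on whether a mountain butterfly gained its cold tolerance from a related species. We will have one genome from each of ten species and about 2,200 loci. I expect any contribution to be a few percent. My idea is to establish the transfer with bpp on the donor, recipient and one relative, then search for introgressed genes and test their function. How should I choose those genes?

First find out whether the transfer survives changes of species set and model, including a run with all ten butterflies. Your whole gene search assumes that event. With single sequences, a weak event can be decisively supported in a triplet and decisively rejected in the clade, and modelling other gene flow can also change the answer. That is known for one event in Drosophila coding data, and I would not stake a grant on butterflies being different. Agreement from more triplets or summary tests would not protect you.

1. Assign the loci at random to two halves, and use the same priors throughout.
2. With the first half, analyse your trio, about five species, and all ten. Run the larger sets with and without the other major exchanges, keeping the lineages involved in each. Budget several days for each full run.
3. Obtain the Bayes factor for your transfer every time. Count values over 100 as support, values of 0.01 or less as rejection, and the rest as inconclusive.
4. If the answers disagree or stay inconclusive, describe the transfer as unresolved. The comparison cannot pick the right answer or explain the disagreement, and its performance relative to other checks is untested.
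5. If they agree decisively, confirm with the reserved half. Report that verdict, recognising that a bias common to all runs would go unnoticed.

For an unresolved transfer, use your existing genomes to try ancestral branches and an unsampled donor, with the recipient's nearest relatives included. After that, consider budgeting for several phased individuals per species, above all the recipient. Neither step has been shown to settle such cases.

If support is confirmed, proceed to nominate genes for functional work. If the event is rejected, drop that premise. If it is unresolved, make testing the transfer the grant's first aim.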